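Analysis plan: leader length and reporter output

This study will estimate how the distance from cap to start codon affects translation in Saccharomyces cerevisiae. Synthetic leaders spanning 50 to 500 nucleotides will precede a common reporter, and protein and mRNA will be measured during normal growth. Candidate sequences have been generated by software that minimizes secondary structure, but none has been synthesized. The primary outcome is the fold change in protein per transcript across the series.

Sequences will be audited before synthesis, because low folding alone does not isolate length. It can favor repressive C-rich motifs, whose expected count is roughly length multiplied by the product of their base frequencies. Even at uniform composition, a tenfold longer leader carries about ten times as many.

We will tabulate these motifs, base composition and mildly stimulatory A-rich tracts against length. Candidates containing known repressive motifs or upstream start codons, including at junctions, will be regenerated with those excluded. All must share their first 45 nucleotides, to keep recruitment comparable, and their start codon context. Each must remain almost unpaired in a whole-mRNA partition function calculation.

Controls will comprise a cap-distal hairpin, which should sharply reduce scanning-dependent output, and an independently designed leader. Agreement between designs cannot exclude biases in their shared rules.

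After verifying transcript starts, we will plot protein per mRNA. A roughly twofold decline is the provisional expectation, with support limited to one reporter. A much steeper decline, plateau or rebound will trigger a motif search and same-length replacement of suspect segments before any conclusion about scanning.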